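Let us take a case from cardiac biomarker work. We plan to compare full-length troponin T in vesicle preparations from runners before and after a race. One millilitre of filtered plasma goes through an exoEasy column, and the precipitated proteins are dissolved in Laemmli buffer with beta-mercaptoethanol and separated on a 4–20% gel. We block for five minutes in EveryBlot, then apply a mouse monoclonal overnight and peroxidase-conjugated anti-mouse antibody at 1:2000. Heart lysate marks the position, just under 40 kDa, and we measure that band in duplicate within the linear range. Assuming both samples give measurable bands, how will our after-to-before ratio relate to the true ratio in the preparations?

My first thought is that the column will carry over some human IgG, which an anti-mouse secondary could recognise. With beta-mercaptoethanol, though, IgG separates into heavy chains near 50 kDa and light chains near 25 kDa. A 4–20% gel resolves both from a band just under 40 kDa, and the heart lysate shows me where to measure. The heavy chain would have to smear across more than 10 kDa to contribute much. That takes severe overloading or degradation, which I would expect to see in the lane, so I doubt it will distort a discrete band.

I also wonder about the five-minute block, but EveryBlot is formulated for that time. Any modest, even background comes off with local subtraction, and the measurements are within the linear range.

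What gives me more pause is abundance. Clinical assays put resting troponin T at only a few picograms per millilitre, so obtaining a baseline band is demanding, and a strong one would make me check its identity with an antibody to another cardiac-specific epitope. A constant contaminant contributing half the baseline signal would turn a true threefold rise into a twofold one. However, we are assuming measurable bands at the position of the heart protein, and nothing described points to such a contaminant. Provided the monoclonal is specific for cardiac troponin T, I would treat this mainly as a question of whether we detect anything.

Given those bands, I expect our after-to-before ratio to approximate the true ratio of full-length troponin T in the preparations, with no substantial systematic bias. With equal fractions of each preparation on the same blot, transfer and antibody response largely cancel, so a true doubling should read as roughly twofold, with most of the uncertainty coming from the fainter band.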